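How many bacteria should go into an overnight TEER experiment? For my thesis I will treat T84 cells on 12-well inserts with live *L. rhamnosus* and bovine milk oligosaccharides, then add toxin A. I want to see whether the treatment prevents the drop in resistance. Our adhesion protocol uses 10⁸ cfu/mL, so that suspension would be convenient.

Most people would borrow that dose, but this pair stops protecting above 10⁷ cfu/mL. It works best starting at 10⁵.

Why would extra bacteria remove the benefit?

Nobody knows. The loss is established for this system, but its cause is not.

Run tenfold steps from 10⁴ to 10⁸, with and without oligosaccharides, directly on the cells without antibiotics. Compare them with toxin-only and oligosaccharide-only controls. Ignore acidification when choosing, and do not choose from bacteria-only or toxin-free wells. Confirm the density at which the challenged pair retains most TEER, and use it.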